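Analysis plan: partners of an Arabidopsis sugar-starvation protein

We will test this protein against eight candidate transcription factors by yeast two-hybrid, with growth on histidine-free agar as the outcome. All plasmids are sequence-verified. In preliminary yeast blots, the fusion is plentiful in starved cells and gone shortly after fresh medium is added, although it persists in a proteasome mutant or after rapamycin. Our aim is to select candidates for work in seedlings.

Primary calls will come from agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake, because proteasomal clearance could make ordinary plates falsely negative. We will avoid rapamycin, since stabilizing doses stop growth. After three days at 30°C, a hit must exceed the negative control under selection and match it without reporter selection. Plates with only DMSO and SDS will show drug dependence. The dose is unoptimized, so negatives will count only if immunoblots confirm that the fusion accumulates. Hits will require independent binding evidence.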